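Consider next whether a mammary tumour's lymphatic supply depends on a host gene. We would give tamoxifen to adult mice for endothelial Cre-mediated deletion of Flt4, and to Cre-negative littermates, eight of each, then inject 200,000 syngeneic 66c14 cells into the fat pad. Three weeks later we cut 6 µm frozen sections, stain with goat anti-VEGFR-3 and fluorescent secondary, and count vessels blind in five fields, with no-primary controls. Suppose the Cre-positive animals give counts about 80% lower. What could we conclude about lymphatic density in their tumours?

Let's start with what counting vessels by a stain relies on: a vessel must carry the marker equally well in both groups. VEGFR-3 can meet that condition in normal adult tissue, but Flt4 is the gene that encodes VEGFR-3. We are deleting the very antigen we use to find the vessels. Wherever recombination succeeds and the old protein turns over, a surviving lymphatic becomes invisible, and three weeks is ample for that turnover.

How much could this explain? If about 80% of vessels lost detectable protein, which is quite plausible with a good inducible Cre, we would get the whole result with no change in density. The remaining vessels could simply be those that escaped deletion. Our no-primary controls would look fine either way. We might also wonder about indirect dimming of the marker through pathways such as FGF signalling, but we are not blocking FGF, and direct deletion is a sufficient explanation.

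We are also assuming that VEGFR-3 marks only lymphatics. In tumours, angiogenic blood vessels express it too, so part of the control count may be blood vessels, whose signal a pan-endothelial Cre would also remove.

So we could conclude that VEGFR-3-positive structures are reduced, as expected from successful deletion, but we could not say whether or by how much lymphatic density fell. A real reduction is biologically likely, since VEGFR-3 drives lymphatic growth, but this stain would give much the same answer without one. We should stain adjacent sections for PROX1 with podoplanin or LYVE-1, using CD31 and vessel shape to exclude fibroblasts and macrophages. We would then count tumour margin and interior separately, keeping VEGFR-3 as a check on deletion. A fall in those independently identified vessels would support dependence on host Flt4.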